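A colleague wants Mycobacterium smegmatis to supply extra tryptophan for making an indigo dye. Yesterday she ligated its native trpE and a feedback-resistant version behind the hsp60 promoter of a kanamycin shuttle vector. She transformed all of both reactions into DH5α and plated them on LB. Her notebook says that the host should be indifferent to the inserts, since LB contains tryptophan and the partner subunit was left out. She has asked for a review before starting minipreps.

I would set up the variant ligation again now and send it straight into M. smegmatis. E. coli recognizes the hsp60 promoter, and an enzyme that ignores tryptophan may drain chorismate or accumulate anthranilate. Neither LB nor omission of the partner is dependable protection. Her native construct may clone normally while the variant gives nothing correct, however many colonies she picks.

She should prepare electrocompetent M. smegmatis, ligate directionally, and desalt into water. After pulsing in a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω, she should plate the entire recovery on 25 µg/mL kanamycin and wait three to five days. Colonies can be screened by PCR across a vector-insert junction, then confirmed by digesting and sequencing amplicons covering the promoter and whole gene. Moving the plasmid back into E. coli would restore the obstacle.

The evidence is thin, and applying it to this species is an extrapolation. Yesterday's plates offer a check, because recovering only the native construct would suggest selection against the variant. Any variant clone from them needs complete sequencing.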